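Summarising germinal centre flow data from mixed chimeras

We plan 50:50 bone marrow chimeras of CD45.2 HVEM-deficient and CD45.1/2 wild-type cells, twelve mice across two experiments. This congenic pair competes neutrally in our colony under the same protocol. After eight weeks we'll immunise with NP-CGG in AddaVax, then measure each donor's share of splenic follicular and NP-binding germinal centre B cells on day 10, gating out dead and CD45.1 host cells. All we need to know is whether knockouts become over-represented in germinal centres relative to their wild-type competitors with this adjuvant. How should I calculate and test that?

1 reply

The choice of scale matters first, because percentages compress as they approach their limits. A twofold advantage takes knockouts from 50% to 67%, but from 80% only to 89%. Subtracting percentages would make the same biology look different in mice that engrafted differently. The ratio of knockout to wild-type cells doubles in both cases, so that is the quantity to work with.

Next is whether follicular cells are a fair baseline. HVEM loss might affect reconstitution or B cell development, so the injected 50:50 cannot be assumed to persist. However, the follicular pool in the same spleen already reflects those effects and is the main source of germinal centre entrants. A congenic marker effect could still masquerade as a phenotype, but you have established neutrality under this protocol, so extra control chimeras would add little.

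The NP gate could favour one donor, since cells with higher affinity or more surface receptor stain more readily. That would matter for separating recruitment from affinity selection. Your question is about representation, though, and ordinary NP staining at day 10 captures a broad range of responders. It is enough to describe the result as applying to NP-binding germinal centre cells. Each germinal centre also has limited founders and can drift towards either donor, but a whole spleen averages many of them, and the leftover noise is included in the variation between mice.

For each mouse, divide the knockout to wild-type ratio in NP-binding germinal centre cells by the same ratio in follicular cells, then take log2. Test whether the mean of those twelve values differs from zero, two-sided, in a linear model with experiment as a sum-coded blocking factor. This is essentially a paired t-test allowing for batch. Plot every mouse by experiment and report the back-transformed mean with its 95% confidence interval. An interval wholly above one means over-representation, and I have no real doubt that this analysis fits your question.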